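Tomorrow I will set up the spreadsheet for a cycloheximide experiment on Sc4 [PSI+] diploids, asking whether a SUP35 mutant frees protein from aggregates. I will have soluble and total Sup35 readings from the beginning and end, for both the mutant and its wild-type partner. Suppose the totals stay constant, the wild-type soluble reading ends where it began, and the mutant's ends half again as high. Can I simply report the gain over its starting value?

I should report the gain over the starting value and interpret it as release.

I would hesitate to use the starting value as my yardstick with Weak or Sc37. In those variants, wild-type soluble Sup35 drops during the chase, and G58D at 1:1 removes the drop. Looking only for a gain can then make an active mutant appear inert.

But I am working with Sc4, where wild type shows no clear decline, and my supposed control is level. With R defined as soluble after divided by soluble before, wild type gives 1 and the mutant gives 1.5. Comparing the mutant with its own start and comparing it with wild type produce the same answer, so there is nothing to correct.

The interpretation doesn't depend on why other variants decline, either. With translation blocked, additional truly soluble Sup35 has to come from protein already in the cell, and a downward drift could never manufacture it.

I will keep the simple before-and-after layout, show the wild-type readings beside the mutant's, and report such a gain as release from aggregates.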